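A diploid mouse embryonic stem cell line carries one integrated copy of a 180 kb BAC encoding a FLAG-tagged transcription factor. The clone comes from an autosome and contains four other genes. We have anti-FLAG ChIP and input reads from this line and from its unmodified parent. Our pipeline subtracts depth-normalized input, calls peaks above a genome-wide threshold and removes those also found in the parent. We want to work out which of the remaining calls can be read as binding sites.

Begin with where the reads come from. The aligner places BAC reads at the clone's native locus, whatever the insertion site. Three copies therefore contribute where two normally would, giving a relative copy number c = 3/2 across all 180 kb.

Let S and I be a window's ChIP and input coverage at normal copy number. If both scale with the amount of DNA, subtraction gives

D = cS − cI = c(S − I).

Background makes S − I slightly positive in many unbound windows. With threshold T, any window satisfying

T/c < S − I < T

is called in the tagged line but not in the parent. It thus survives both controls. Since c is identical in every replicate, the call can also be reproducible. Ratios should do better, because cS/cI = S/I, so prefer comparing them between lines. Neither this explanation nor that remedy is well tested, so check the calls either way.

The procedure follows from the model.

1. Because c applies to the entire clone, find its full coordinates from records, end sequences or the plateau in tagged versus parental input.
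2. Evenly scattering N peaks over a mappable genome of size G puts N × L/G in a clone of length L. Compare your count with this and, since real sites cluster, with 180 kb flanking windows.
3. Because scores there are inflated, exclude every peak in the interval by default. Flagging may suffice if density and motif frequency are ordinary.
4. Learn the motif from the remaining peaks.
5. Because sequence does not depend on c, restore individual peaks with a strong match near a distinct summit, provided random, equally sized windows in the interval seldom match. Leave the rest unresolved, accepting that some may be real.
6. Check that the excluded peaks are motif-poor and no clone-bounded cluster remains. Only then assign genes and test enrichment, reporting the interval, exclusions and restorations.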